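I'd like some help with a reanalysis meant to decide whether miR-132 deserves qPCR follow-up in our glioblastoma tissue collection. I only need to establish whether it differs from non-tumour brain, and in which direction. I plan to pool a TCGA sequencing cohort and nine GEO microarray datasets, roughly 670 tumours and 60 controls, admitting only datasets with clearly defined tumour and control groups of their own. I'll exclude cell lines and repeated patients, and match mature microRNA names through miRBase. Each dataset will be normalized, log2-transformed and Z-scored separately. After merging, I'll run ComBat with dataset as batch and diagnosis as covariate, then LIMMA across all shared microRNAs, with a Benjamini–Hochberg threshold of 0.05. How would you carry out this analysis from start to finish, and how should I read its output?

A significant tumour-versus-control coefficient for miR-132 should mean what it appears to mean, with its sign giving the direction.

Could ComBat erase that difference? It could if diagnosis were confounded with dataset, with tumours from some studies and controls from others. Each of your datasets contains both, however, and diagnosis is a protected covariate, so the contrast is preserved.

Apply your exclusions, harmonise names while keeping miR-132-3p and miR-132-5p separate, and filter out poorly detected microRNAs. Normalise for each platform, log2-transform, Z-score, merge and run ComBat as planned. Fit LIMMA with diagnosis and dataset in the design, then apply Benjamini–Hochberg across all shared microRNAs. Plot miR-132 by dataset to display its consistency.

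With the contrast set as tumour minus control, an adjusted P below 0.05 means lower expression in tumours if the coefficient is negative, and higher if positive. The column labelled logFC will be in standardised units, not fold change. A non-significant result leaves a difference unestablished. Your design answers the question, and a significant result justifies the qPCR.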